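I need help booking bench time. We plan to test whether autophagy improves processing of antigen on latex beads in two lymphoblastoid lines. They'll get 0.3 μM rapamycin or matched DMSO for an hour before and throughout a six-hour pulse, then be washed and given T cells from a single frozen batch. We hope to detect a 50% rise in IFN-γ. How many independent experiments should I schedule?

Most people would ask about T cells drifting between runs, which your single frozen batch largely prevents. Before counting runs, though, notice how much living machinery lies between the event you care about and the thing you measure. A broadly acting compound can slow that machinery even while stimulating the event itself.

For example, DTT prompts yeast to recycle their endoplasmic reticulum, yet probably inhibits the protein breakdown used to detect it. The assay can therefore understate the response.

You rely on a working coculture as that assay relies on breakdown. On one laboratory's evidence, rapamycin-treated B-cell lines elicit less IFN-γ after washing, even when loaded with an already trimmed peptide. Viability, uptake and surface MHC-I may give no warning. Replicating your present design could leave you confidently reporting that autophagy impairs processing.

Budget for a decrease, and book a pilot with bead and minimal-peptide arms in both lines, titrated to similar responses below the plateau. For each antigen, calculate R as IFN-γ with drug divided by IFN-γ with vehicle. Then take D = ln(R for beads) − ln(R for peptide).

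Schedule about 8(s/d)² + 2 experiments for 80% power at two-sided α = 0.05, where d is the smallest D worth finding and s is its standard deviation across experiments. If those are equal, that's ten. Include labelled-bead uptake each time, because D supports a processing claim only where uptake doesn't explain it.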